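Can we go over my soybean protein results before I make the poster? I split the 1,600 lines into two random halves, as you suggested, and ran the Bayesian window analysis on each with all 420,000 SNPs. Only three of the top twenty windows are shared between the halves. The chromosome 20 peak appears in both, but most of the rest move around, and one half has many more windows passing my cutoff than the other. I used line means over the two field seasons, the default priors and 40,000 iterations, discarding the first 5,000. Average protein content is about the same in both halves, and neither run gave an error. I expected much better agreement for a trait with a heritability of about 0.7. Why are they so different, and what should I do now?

Most likely nothing is broken. With 800 lines per half, a major locus like chromosome 20 replicates, while small effects change rank by chance. A heritability of 0.7 can be spread over many loci, each hard to detect, so top-twenty overlap is a harsh test. The unequal number of passing windows does deserve checking, in this order:

1. Check convergence by rerunning each half with a new seed. If a half disagrees with itself, prune near-duplicate SNPs and try 150,000 iterations, discarding 30,000.
2. Compare the estimated genetic variance and proportion of SNPs included. If these differ, your cutoff means different things in each half. Rerun with the same fixed inclusion proportion. If your model selects whole windows and includes nearly all of them, dense SNPs may be fitting noise. Try estimating the window proportion from all lines with about 50,000 evenly spaced SNPs and one common effect variance, then fixing it. It may stay inflated with 1,600 lines, so check lower values too.
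3. See whether peaks have merely moved next door. Soybean's long linkage disequilibrium splits signals, so merge adjacent linked windows and compare again.
4. Compare families, maturity groups and allele frequencies between halves. Randomisation should balance these, but rare alleles can differ. Adjust for structure and maturity if you haven't.

If seeds agree and the halves still differ, limited power is the explanation. Make the analysis of all 1,600 lines your main poster result, showing window inclusion probabilities and marking regions supported in both halves. Call chromosome 20 robust and the weaker peaks candidates, and describe the split as a stability check, since it isn't independent validation.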